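A small patch near one end of HIV integrase binds both viral RNA and the host protein INI1. Mutations made there to test the role of RNA binding impair both contacts, so the resulting defects cannot be assigned to RNA alone.

The last residue of certain protein tails also serves twice. It helps a kinase attach a phosphate nearby, and helps a 14-3-3 protein grip the phosphorylated tail. Deleting it harms both steps, so cell assays exaggerate the loss of grip. Wherever parts are shared, a mutation can remove more than its designer intended.

**Worked case**

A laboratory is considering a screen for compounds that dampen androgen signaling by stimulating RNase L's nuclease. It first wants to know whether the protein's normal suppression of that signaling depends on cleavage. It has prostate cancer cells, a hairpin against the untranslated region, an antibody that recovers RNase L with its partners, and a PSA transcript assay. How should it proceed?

The task again calls for removing one activity from a molecule with several. Cleavage is the intended target, as RNA binding was in integrase, and partner binding is a possible unintended one. A mutant lacking both could launch a screen on a false premise. Analogy cannot identify a clean mutant, but it is known that nuclease-dead R667A fails to suppress androgen signaling while inactive Y312A succeeds.

The laboratory should therefore disable the enzyme in several domains. After knockdown, it should express matched amounts of wild type, R667A, the single activator-contact mutant Y312A, and residues 1–335. The shorter E265X truncation does not suppress and is no substitute. Each variant needs a ribosomal RNA cleavage assay, using 2-5A in cells without endogenous activity. Suppression by any verified inactive variant argues that cleavage is unnecessary.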